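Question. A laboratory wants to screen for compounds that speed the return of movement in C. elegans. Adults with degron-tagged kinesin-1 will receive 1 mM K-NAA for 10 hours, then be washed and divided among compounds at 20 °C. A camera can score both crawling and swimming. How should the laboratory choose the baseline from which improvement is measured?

Model answer. Measuring improvement requires knowing when impairment is worst, and these readouts lie several steps from the target. Such outputs can fail long after a protein disappears, each on its own schedule, while depletion continues beyond treatment.

Adult crawling slows within this pulse, but swimming needs about 14 hours of depletion. It will look nearly normal at washout and poor a day later, when crawling has recovered. Scored against washout, even a helpful compound could appear to harm swimming.

The end of exposure is therefore not a common low point. Before screening, map each gait's onset over 1 to 24 hours of continuous auxin, in age-matched adults. Then follow protein and both gaits at 0, 24 and 48 hours after the pulse. Give each gait a baseline at which its defect is established, and judge compounds against pulsed, vehicle-treated worms tested at the same time.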